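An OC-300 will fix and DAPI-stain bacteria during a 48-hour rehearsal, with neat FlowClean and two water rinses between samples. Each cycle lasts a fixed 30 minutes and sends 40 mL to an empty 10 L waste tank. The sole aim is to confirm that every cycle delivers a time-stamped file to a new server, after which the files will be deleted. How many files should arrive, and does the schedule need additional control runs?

Overflow is the obvious concern in an unattended run, but 96 cycles produce only 3.84 L of waste. A subtler feature is that samples incubate in a freshly cleaned space, where lingering cleaner could change their properties. With two rinses, neat or 10% FlowClean can distort DAPI patterns, probably in this way. Fingerprinting therefore calls for a 1% solution, and must still allow for about 1–4% carryover.

Such effects can mislead only someone who interprets the cell data. They may well occur here, but a distorted sample yields a time-stamped file just as an intact one does, and it cannot lengthen a fixed cycle. No additional controls are needed. Run the rehearsal with the wash as written, and check for 96 files spaced 30 minutes apart.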